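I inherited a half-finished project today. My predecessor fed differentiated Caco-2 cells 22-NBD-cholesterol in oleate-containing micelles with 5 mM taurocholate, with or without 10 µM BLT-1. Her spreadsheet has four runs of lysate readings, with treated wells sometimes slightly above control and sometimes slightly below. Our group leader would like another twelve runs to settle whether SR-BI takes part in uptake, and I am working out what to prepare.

A labelled sterol can only report on a receptor if its entry depends on that receptor. For NBD-cholesterol in this setup, about 100% of control is what I should predict even with SR-BI working and BLT-1 blocking it. Her spreadsheet therefore does not count against the receptor, and twelve more runs would add little.

I need 21-methylpyrenyl-cholesterol, whose uptake should drop to around 40% of control or less. My first plate will compare the two sterols at 5 µM in lipid mixtures containing 2 versus 5 mM taurocholate. A large gain at three hours will indicate carrier dependence. My second will cross both sterols with inhibitor and vehicle. After a 2 mM taurocholate wash and lysis in 0.5% SDS, I will measure pyrene at 330/400 nm and NBD at 470/530 nm, using lysate standards. Repeating that pilot gives me the responsive tracer's effect and variance for a power calculation.

Published findings conflict, so our cells must confirm all this. NBD uptake can itself decline in SR-BI-null mouse macrophages, or in Caco-2 given a lot of ezetimibe. Before I label it passive, it also gets an ezetimibe test and an SR-BI knockdown.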